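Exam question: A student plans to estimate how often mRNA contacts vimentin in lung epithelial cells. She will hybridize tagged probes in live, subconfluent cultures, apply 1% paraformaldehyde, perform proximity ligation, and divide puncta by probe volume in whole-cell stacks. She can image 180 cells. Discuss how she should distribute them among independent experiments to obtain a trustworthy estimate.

Model answer: All her replicates would share one preparation, taken over from a method for detecting RNA alone. Replication reduces scatter, but preserves any loss common to every sample. Normalization helps only if the denominator suffers that loss too.

Here it doesn't. Paraformaldehyde lowers mRNA–vimentin ligation signal relative to methanol, possibly by crosslinking, while probe volume and vimentin staining stay similar. She would obtain a precise underestimate.

Since her probes are already bound, she should fix to suit vimentin, with methanol for 10 minutes and then acetone for 2. About 120 cells should first go on comparing the fixatives, 30 each in two experiments, judged by ligation signal and not by immunofluorescence. The other 60 can provide untagged-probe and depolymerized-filament controls for both. She should base her provisional estimate on the fixative with more specific signal and retained RNA, and use it for all later replicates.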